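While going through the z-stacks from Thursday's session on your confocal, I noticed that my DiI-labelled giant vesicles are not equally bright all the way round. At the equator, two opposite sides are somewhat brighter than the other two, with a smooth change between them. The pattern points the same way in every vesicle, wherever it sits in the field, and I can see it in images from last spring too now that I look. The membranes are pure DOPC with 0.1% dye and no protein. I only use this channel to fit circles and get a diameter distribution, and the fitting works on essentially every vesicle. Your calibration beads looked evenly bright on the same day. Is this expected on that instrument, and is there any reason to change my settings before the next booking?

Yes, this is expected on a confocal, and there is no reason to change your settings for measuring diameters.

You are seeing photoselection. The excitation laser is linearly polarised, and DiI sits with its absorption dipole roughly parallel to the membrane surface. The two sides where the membrane runs along the polarisation are therefore excited more efficiently, with a smooth decline towards the other two. The optics set that direction, which is why it is the same in every vesicle and in last spring's images. The dye in calibration beads is randomly oriented, so they look even.

The effect changes the brightness around the ring without moving it. Since your circles fit on essentially every vesicle, your existing diameter distributions stand, and you can go ahead with the next booking as planned.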